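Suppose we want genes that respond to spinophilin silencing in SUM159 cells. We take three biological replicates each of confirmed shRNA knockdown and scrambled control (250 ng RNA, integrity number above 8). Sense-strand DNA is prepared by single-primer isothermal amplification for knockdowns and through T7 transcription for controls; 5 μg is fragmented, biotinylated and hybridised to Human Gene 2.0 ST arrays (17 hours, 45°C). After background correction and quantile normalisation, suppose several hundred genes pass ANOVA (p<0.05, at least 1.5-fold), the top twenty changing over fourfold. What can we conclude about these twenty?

The array signal for a gene depends on both its RNA abundance and how efficiently that RNA is converted into labelled target. Here every knockdown sample goes through single-primer isothermal amplification and every control through T7 transcription. These chemistries differ in priming, enzymes and sensitivity to transcript structure and GC content, so each has its own gene-specific bias, even though both yield sense-strand DNA. Preparation method is therefore completely confounded with silencing.

To explain the top twenty, that bias would need to exceed fourfold for only a few genes among tens of thousands. This is entirely plausible, and ranking by fold change selects precisely the transcripts on which the methods disagree most. Equal DNA loading and quantile normalisation align overall intensity distributions without correcting individual genes. The bias also repeats across replicates, producing convincing p-values, and no batch correction can separate it from the knockdown effect.

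Chance is a lesser concern. An unadjusted p<0.05 could admit many of the several hundred genes, but random scatter rarely produces consistent fourfold changes in good RNA. Correcting for multiple testing would leave the method bias intact.

These twenty can only be said to differ between the two sets of preparations. They cannot be attributed to spinophilin silencing, and many are likely to be amplification artefacts, although some may be real. All six RNAs should be prepared with one method, in one batch, and rehybridised. RT-qPCR on the original unamplified RNA can test individual candidates meanwhile, but cannot recover real responses that the bias concealed.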